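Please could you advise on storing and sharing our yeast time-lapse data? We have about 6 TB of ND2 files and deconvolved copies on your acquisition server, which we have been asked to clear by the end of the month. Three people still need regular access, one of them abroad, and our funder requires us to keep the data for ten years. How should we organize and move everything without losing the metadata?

I would put a working copy on institutional research storage and a second in a separate ten-year archive. Request both today, with room to grow and access for your colleague abroad, ideally through Globus. OMERO is a good alternative if your institution runs it and people mainly need to browse.

Keep the ND2 files unchanged, since exporting can lose metadata. Organize by project and dated experiment, with separate raw, processed and analysis folders, and make the raw folders read-only. Add a spreadsheet linking each file to its strain, medium, treatment and operator. Keep deconvolved data behind publications, preferably as OME-TIFF. The rest can go if you can regenerate it from the recorded software version, settings and point spread function.

Start copying this week using Globus, rsync or rclone. Moving 6 TB takes roughly a day over gigabit Ethernet, and often several on a busy network, so schedule it outside acquisition hours. Try one experiment first and have all three users open it.

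Before deleting anything, generate SHA-256 checksums on the server and verify both copies against them. Open a few files in Fiji with Bio-Formats to confirm pixel sizes, channels and timestamps.

Finally, assign ownership to the group leader so that access survives staff departures, and check when your funder's ten years begin. Published datasets can also go in the BioImage Archive for free.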